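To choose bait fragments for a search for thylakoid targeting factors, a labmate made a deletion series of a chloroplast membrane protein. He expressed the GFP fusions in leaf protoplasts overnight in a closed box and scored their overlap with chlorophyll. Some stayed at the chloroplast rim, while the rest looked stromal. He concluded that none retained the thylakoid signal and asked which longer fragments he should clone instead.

Rejecting these fragments now could discard the very bait he needs, because darkness can hold delivery-competent proteins in the stroma. His box reveals only envelope retention versus release. Before cloning, he should retest the stromal fragments, the full-length protein and a soluble stromal marker for 12 hours at 22 °C, in both light and darkness, timed to the donors' daytime. Fragments that join chlorophyll in light while the marker stays apart are candidate baits. Light dependence has narrow support so far, and his full-length control will show whether it applies.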